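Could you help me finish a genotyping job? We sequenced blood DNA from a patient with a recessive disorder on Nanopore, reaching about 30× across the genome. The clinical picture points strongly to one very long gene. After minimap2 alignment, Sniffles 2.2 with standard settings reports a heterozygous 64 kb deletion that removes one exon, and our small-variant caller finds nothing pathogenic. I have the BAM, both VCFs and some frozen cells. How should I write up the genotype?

Read depth tracks copy number even when the caller reports nothing. Sniffles can get your 64 kb deletion right while discarding a larger one on the other allele, so the genotype is undetermined for now. Above 50 kb, it requires a deletion's central depth to fall below about 0.66 of flanking depth, and uneven coverage can lift a true 0.5 past that limit.

Start by plotting binned depth over the gene and a few megabases on each side. Copy number is twice local depth divided by the diploid baseline.

Next, rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. The false-positive rate of these settings is unknown, so verify new calls against depth and junction reads. Judge large gains from your plot, because they can stay uncalled after tuning and realignment.

If a second variant appears, phase the pair with reads, or optically map your frozen cells, before reporting compound heterozygosity. Write up a single heterozygous deletion only if every other exon has normal dosage and neither relaxed nor small-variant calling gives a credible second hit.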